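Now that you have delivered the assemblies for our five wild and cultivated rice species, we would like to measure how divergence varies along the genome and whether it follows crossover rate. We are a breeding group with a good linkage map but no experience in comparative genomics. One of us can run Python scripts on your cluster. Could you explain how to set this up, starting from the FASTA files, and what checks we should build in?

Align each assembly to the one matching your linkage map, then compare divergence with crossover rate in windows.

1. Annotate repeats with EDTA and transfer genes with Liftoff.
2. Align with minimap2 (-cx asm20 --cs), or AnchorWave for species outside the AA genome group. Keep one-to-one alignments and inspect dot plots for inversions.
3. Calculate substitutions per aligned, nonrepetitive, noncoding base in 500 kb windows, dropping those with under 50 kb usable. Never count unaligned bases as matches.
4. Place your markers on that reference, remove those out of order, and interpolate cM/Mb.
5. Regress divergence on crossover rate, GC and gene density, bootstrapping chromosomes because neighbouring windows are correlated.

Try one chromosome first. Expect roughly 0.5 to 3% divergence among AA genomes, and distrust peaks where little sequence aligns. Rapidly diverging chromosome ends can hide a negative interior slope. Rice may differ, but if divergence climbs at the ends, also fit each chromosome's middle half and report both.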